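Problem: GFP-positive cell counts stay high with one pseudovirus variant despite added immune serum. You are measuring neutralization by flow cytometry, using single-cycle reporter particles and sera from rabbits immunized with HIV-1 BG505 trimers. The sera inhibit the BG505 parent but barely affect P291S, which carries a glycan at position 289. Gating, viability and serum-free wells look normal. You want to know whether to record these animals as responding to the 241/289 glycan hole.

Likely causes: The sera may target the hole or the adjacent C3/V4 epitope. P291S blocks antibodies to both, so even total escape cannot tell them apart, whichever instrument counts the infections.

Remedy:

1. Titrate each serum in one run against the parent and the separate S241N, P291S and T465N glycan knock-ins. A 241/289 double knock-in presumably has the same ambiguity as P291S.
2. Add C3/V4 variants individually lacking glycan 339, 363 or 392, or altered at 357–360 or 396. With little serum, keep all three knock-ins plus the 339 and 357–360 variants.
3. Include known hole antibodies, which should neutralize most C3/V4 variants, and a broadly neutralizing antibody to reveal general sensitivity shifts.
4. Fit ID50 values from the GFP-positive fractions and calculate 100 × variant ID50 / parent ID50. Flag results below 50%, or use a lower threshold if replicates differ nearly twofold.

Match the flags to these patterns:

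- S241N loss with C3/V4 variants mostly spared favors the hole, although some fusion-peptide antibodies are also blocked.
- Loss at 357–360 or 396 alone means "C3-region," since both C3/V4 and C3/465 antibodies are affected.
- C3-region loss with 339/392 dependence and S241N spared favors guinea pig-type C3/V4, even with P291S escape.
- C3-region and T465N losses with the other knock-ins tolerated favor C3/465, though T465N is not a proven discriminator.
- Losses on both S241N and C3/V4 variants may reflect multiple responses, which you should score separately.
- Isolated P291S loss means "P291S-sensitive, epitope unresolved."

Verification: Evidence for this confusion is limited, and its frequency is unknown. Check that variants disrupting a glycan site's asparagine and its serine or threonine both escape, and that a related resistant pseudovirus carrying the candidate residues becomes sensitive. For isolated monoclonals, compare negative-stain Fab–trimer reconstructions with references. Treat two-way Fab competition as support only.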